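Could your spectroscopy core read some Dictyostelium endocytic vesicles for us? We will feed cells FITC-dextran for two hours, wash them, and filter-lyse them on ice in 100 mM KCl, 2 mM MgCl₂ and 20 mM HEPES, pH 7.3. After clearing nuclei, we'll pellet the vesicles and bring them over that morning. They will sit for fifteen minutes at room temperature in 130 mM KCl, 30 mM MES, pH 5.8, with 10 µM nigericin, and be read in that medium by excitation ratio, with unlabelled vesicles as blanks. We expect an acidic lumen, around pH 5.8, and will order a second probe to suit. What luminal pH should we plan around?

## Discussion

In living Dictyostelium, a two-hour feed labels both strongly acidic lysosomes and more nearly neutral post-lysosomes. These vesicles, though, will be read in an ionophore buffer, so I need to decide whether that buffer overrides their history.

Nigericin exchanges potassium for protons until the inside-to-outside ratios of the two ions match. With 130 mM potassium outside, a lumen at 100 mM would settle near pH 5.9, and even a twofold mismatch would shift it by only 0.3 unit. I do not know the luminal potassium exactly, but preparation and incubation in potassium-rich media should tend to narrow the gap. Trapped fixed charges could hold the lumen slightly more acidic, although this much salt should keep that effect modest.

Next I consider capacity and speed. The vesicles will probably occupy well under one percent of the sample, so 30 mM MES, close to its pKa, should easily overwhelm their buffering. For compartments about a micrometre across, fifteen minutes with 10 µM nigericin at room temperature should be ample. With no ATP supplied, the proton pump cannot compete, and any drift during the morning should largely be reset.

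Could the reading mislead? Fluorescein is dimmer at pH 5.8 but still responsive, the excitation ratio cancels differences in loading, and unlabelled vesicles account for scatter and autofluorescence. Leaked dextran would report the medium, but that is nearly the same pH as the lumen, so it would not change the choice of probe.

I would plan around pH 5.8, and I am fairly confident the lumen will be within a few tenths of that. This is the pH imposed by the assay medium, so it applies to the vesicles as they will be read. Go ahead with the preparation and order a probe whose responsive range is centred near that value.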